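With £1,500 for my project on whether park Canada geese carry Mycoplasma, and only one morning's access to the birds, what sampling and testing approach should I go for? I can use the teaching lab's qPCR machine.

I'd take separate cloacal and choanal swabs from 30 to 40 geese, screen them with a published genus-wide Mycoplasma qPCR, and Sanger sequence the positives. The cloacal swab matters most, because healthy wild geese tend to carry mycoplasmas there and throat swabs miss most carriers. That is less certain for Canada geese, so report each site separately. Thirty birds give about a 95% chance of finding a carrier at 10% prevalence, assuming good detection.

- Join a licensed ringing round-up during the flightless moult in late June or July. Arrange ethical approval, landowner permission and authorisation for swabbing early, and check avian flu restrictions.
- Bring prelabelled tubes, flocked swabs and two helpers. Gently rotate the cloacal swab against the wall, 1 to 2 cm inside the vent. Record ring number, age and sex, change gloves between birds, and include field blanks. Keep swabs on ice and freeze that day, ideally at minus 80 °C.
- Extract with spin columns and run duplicate 20 µl reactions with 2 µl of template, using the published cycling conditions. Include extraction blanks, positive and no-template controls, and an inhibition spike. Retest inhibited extracts diluted tenfold.
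- Allow roughly £150 for consumables, £400 for extraction, £400 for qPCR and £250 for sequencing, leaving £300 for repeats.

Get the assay working beforehand, checking that it covers goose species such as M. anserisalpingitidis, and take spare swabs because you can't go back. If money gets tight, test the cloacal swabs first and keep the choanal ones frozen, or pool each bird's two swabs, though you lose the site information. If handling falls through, fresh droppings can show presence, but negatives will mean little.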